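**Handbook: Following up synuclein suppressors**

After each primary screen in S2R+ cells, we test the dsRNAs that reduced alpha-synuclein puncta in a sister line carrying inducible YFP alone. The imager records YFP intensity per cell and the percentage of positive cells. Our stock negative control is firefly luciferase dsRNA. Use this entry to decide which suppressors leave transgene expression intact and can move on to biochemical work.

1. **Search both control strands for 19-nucleotide matches to fly transcripts.** Prefer a fragment with none, because one accidental target could lower YFP and make equally dim hits look harmless.

2. **Include untreated wells and a second, unrelated dsRNA on every plate, and induce them alike.** This step matters most, since extra luciferase replicates cannot expose a bias they all share.

3. **Divide each control's intensity by the untreated intensity.** Obtain confidence intervals from independent runs. Percent positive can miss partial dimming, and control bias is too poorly documented to guess its size.

4. **Choose the baseline.** Keep luciferase if all three agree well within tolerance. If both dsRNAs fall equally, use dose-matched controls, because treatment itself is the likely cause. If one falls alone, replace it.

5. **Revisit calls made against a biased control.** Multiply their ratios by that control's value from step 3, then retest in both lines, because puncta may also be affected.

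6. **Advance hits that pass against either clean control and repeat with non-overlapping dsRNAs.** No call should depend on one reagent.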